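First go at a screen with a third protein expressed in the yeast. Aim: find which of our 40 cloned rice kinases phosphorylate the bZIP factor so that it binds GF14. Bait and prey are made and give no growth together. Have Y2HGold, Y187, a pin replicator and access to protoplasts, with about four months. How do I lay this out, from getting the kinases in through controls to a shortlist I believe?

I'd put bait and prey together in Y2HGold, array the kinases in Y187, and mate them. Use GF14 as bait if you have that orientation, since bZIPs often autoactivate.

1. In weeks 1 to 4, move the kinases into a vector with an ADH1 promoter, nuclear localisation signal and tag, removing membrane anchors. Use G418 or hygromycin selection, because both strains carry URA3 in their reporter cassettes, and replace ammonium sulfate with 1 g/L monosodium glutamate so the drug works. Alternatively, pBridge carries bait and kinase together, but needs medium without methionine.

2. Meanwhile, blot for bait and prey, and confirm that GF14 binds a known partner. Truncate any CDPKs to remove autoinhibition.

3. In weeks 5 to 7, pin the array in quadruplicate with several empty vector positions. Mate overnight on YPDA at 30°C, then select diploids without leucine and tryptophan, with 200 µg/mL G418. In parallel, mate against bait with empty prey and prey with empty bait.

4. Keeping that selection, pin onto plates lacking histidine, and lacking both histidine and adenine. Photograph on days 3, 5 and 7, and run the screen twice. Note poor growth on the diploid plates, since toxic kinases look negative and need a weaker promoter.

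5. In weeks 8 to 11, retransform hits beside kinase-dead versions, mutating the catalytic lysine and checking expression. If a dead version still gives growth, rank that hit lower but keep it as undetermined. Many kinases bind 14-3-3 proteins, so one may bridge the pair well enough to drive the reporter while also phosphorylating the bZIP. Also test alanine mutants of likely 14-3-3 sites in the bZIP, starting with the C-terminal motif if it is ABF-like or FD-like.

6. In weeks 12 to 16, test the best three to five, plus the undetermined hits, in protoplasts by co-IP or split luciferase, comparing active kinase, dead kinase and empty vector. Look for a phosphatase-sensitive bZIP shift on Phos-tag gels.

I'd believe a kinase that repeats, needs both partners, and in protoplasts raises both bZIP phosphorylation and binding above the dead and empty controls, whatever its dead version did in yeast. That extra binding should need the bZIP site. Calling it direct takes an in vitro kinase assay. If nothing scores, try likely families in protoplasts, where their upstream activators are available.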